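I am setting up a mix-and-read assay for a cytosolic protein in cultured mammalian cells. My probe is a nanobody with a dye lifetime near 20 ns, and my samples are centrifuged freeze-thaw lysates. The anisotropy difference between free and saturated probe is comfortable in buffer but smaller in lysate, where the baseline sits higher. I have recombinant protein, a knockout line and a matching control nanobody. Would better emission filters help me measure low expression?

Try a nuclease before buying filters. Your spin removes debris but leaves soluble DNA and RNA. These may thicken the solution or bind a cationic dye, and either effect makes free probe resemble bound probe. No filter can correct slower rotation.

Make lysate in PBS containing 5 mM MgCl2, 0.01% Triton X-100 and EDTA-free inhibitors. Give half a Benzonase-type enzyme that cuts both nucleic acids, and hold both halves at 37 °C for 90 minutes. Clear them, add control nanobody, and read after 10 minutes beside a buffer well. Raise the dose until the baseline stops falling. Call the drop nuclease-sensitive background, since this does not establish its mechanism.

Blot for intact, soluble target, and digest colder if it suffers. For any remaining offset, read probe-free lysate to check the optics, then test nonspecific binding.

Now titrate recombinant protein into a fixed amount of digested knockout lysate, staying below saturation and subtracting the control readings. Your detection limit is 3.3 times the standard deviation of digested blanks, divided by the slope.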